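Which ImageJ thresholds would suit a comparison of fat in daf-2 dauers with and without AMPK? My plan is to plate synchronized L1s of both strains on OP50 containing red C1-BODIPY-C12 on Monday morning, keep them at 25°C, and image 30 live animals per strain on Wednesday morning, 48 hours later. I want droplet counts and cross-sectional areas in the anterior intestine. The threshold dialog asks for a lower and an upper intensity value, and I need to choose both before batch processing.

Set the lower value just above background and the upper value at the maximum the image allows. The upper one matters most. It is tempting to lower it to remove intense puncta, on the assumption that they are gut granules, and that is a sensible suspicion in L4 larvae and adults. In day 0 daf-2 dauers raised as you describe, though, those puncta are largely lipid droplets. Cutting them out would reduce both your counts and your total area, possibly by different amounts in the two strains.

The identification has good support. Removing gut granules with glo-4 leaves the day 0 daf-2 pattern looking similar. During dauer entry, at 32 hours, fixed stains also match the live dye in daf-2 larvae with or without AMPK mutations.

I would run the week like this.

1. On Monday, start both strains on dye plates from the same batch. Adding dye on Wednesday would be too late, as dauers no longer eat.
2. Stagger the plating if imaging will take hours, so that each group is 48 hours into growth when imaged. Droplets are largest at around 32 hours and shrink afterwards.
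3. Choose one exposure that leaves the brightest puncta unsaturated, and use it throughout.
4. Apply the same lower threshold to every image, leave the upper limit fully open, and separate touching objects with Watershed.
5. Run Analyze Particles and summarize count and area for each worm.
6. Confirm any size difference between the strains in siblings fixed for BODIPY or Oil Red O.

If you later follow the dauers for several days, the identity of the puncta becomes an open question. Image glo-4 versions of the same age, with the same dye and settings, and take a persisting pattern to mean that granules add little. For Wednesday's images, keep the intense puncta and count them as droplets.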